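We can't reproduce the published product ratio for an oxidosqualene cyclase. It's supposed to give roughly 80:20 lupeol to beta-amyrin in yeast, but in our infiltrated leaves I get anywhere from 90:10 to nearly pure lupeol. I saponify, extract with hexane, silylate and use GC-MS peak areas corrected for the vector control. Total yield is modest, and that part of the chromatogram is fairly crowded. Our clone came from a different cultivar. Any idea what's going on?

My best bet is that you're undermeasuring beta-amyrin. With modest yields and a crowded trace, small errors in integration or background subtraction can erase the minor product. A cultivar difference could shift the ratio, but wouldn't make it wander between samples.

The quickest test is to spike control leaf extract with authentic lupeol and beta-amyrin at 80:20, at your usual concentrations, and process it normally. If that reads 90:10 or worse, the problem is analytical. Slow the oven ramp to about 2 °C per minute through that region and use selected ions, m/z 218 for beta-amyrin and 189 for lupeol, with qualifiers. Calibrate each separately against an internal standard, since their responses differ. Keep the extracts dry and the silylation reagent fresh.

If the vector control contains beta-amyrin, give the ratio as a range, with and without subtraction. Your cyclase might lower the host's own production, so you would be subtracting too much. That is only a possibility, which you can check by seeing whether an active cyclase that makes neither product shrinks the peak.

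More product will also help. Co-infiltrating a truncated HMG-CoA reductase often raises triterpene yield several-fold and should lift the minor peak clear of the background.

If the spike reads correctly and your ratio settles above 80:20 even without subtraction, consider the host or the allele. Leaves may metabolise the two products differently, so express your clone in yeast, ideally the published strain. Getting 80:20 there points to the host. If it stays lupeol-rich, compare the protein sequences and test the published version alongside yours. A steady 90:10 would still be reasonable agreement for a mixed-product cyclase in a different organism.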